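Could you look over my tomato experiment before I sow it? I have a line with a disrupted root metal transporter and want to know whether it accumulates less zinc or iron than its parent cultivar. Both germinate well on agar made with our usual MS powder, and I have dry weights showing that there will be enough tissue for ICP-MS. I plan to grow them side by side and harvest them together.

Change the medium before sowing. Commercial MS can contain citrate (50 µM in one product), a chelator the standard recipe lacks. It can lower seedling iron and create zinc differences between genotypes, so growing them side by side won't cancel it.

Prepare MS from individual salts, divide it, and add 0, 50 or 100 µM citrate, all at pH 5.7. Grow both lines on each in triplicate and compare mutant-to-parent metal ratios. Report any citrate-dependent difference as conditional. The evidence is limited to Arabidopsis, so this series is your check for tomato.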